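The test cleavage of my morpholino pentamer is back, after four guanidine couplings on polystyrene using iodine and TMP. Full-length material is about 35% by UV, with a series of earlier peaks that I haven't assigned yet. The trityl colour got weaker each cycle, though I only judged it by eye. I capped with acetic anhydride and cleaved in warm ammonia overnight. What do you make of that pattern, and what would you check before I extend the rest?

My best bet is incomplete coupling caused by the TMP, with capped truncations giving the earlier peaks. Despite its bulk, TMP competes with the morpholino NH for the carbodiimide. Your 35% implies roughly 77% per cycle, which fits the fading trityl. Before extending, run LC-MS on the crude, and check a coupling filtrate for the TMP adduct (thiourea plus 107).

- An acetylated ladder, one residue apart, confirms poor coupling. Replace TMP with excess N-ethylmorpholine (try 10 to 20 equivalents), which forms no stable adduct and spares Fmoc. Use fresh iodine, dry dichloromethane and well-swollen resin, double coupling if needed.
- Uncapped short chains suggest incomplete detritylation or capping, so repeat those steps each cycle.
- Full-length mass plus 42 suggests guanidine acetylation, so shorten capping.
- Urea products (plus 1) or fragments suggest ammonia damage. Compare a shorter, room-temperature cleavage.

Test the fix on a few milligrams, measuring trityl by UV and aiming above 95% per step. If coupling stays poor, try lower-loading resin. Capped chains cannot be rescued, so restart if you need a much longer oligomer.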